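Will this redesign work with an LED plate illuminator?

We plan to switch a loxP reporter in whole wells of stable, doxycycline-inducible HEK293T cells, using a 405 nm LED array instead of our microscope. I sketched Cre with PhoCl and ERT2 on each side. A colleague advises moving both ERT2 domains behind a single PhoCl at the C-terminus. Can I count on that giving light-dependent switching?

Best answer: Yes, that layout works in HEK293T cells, provided your LEDs photoconvert PhoCl. Your original can turn red yet produce no detectable recombination, for reasons still unresolved. Make Cre-PhoCl-ERT2-ERT2 with full-length Cre and a free N-terminus, so one break sheds both anchors. It won't be silent in darkness: at high expression, illumination at best roughly doubles the background. Sort for low expressers before adding the reporter, then try 2 and 10 nM doxycycline. The light response drops too, so settle on the lowest dose that switches enough cells.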